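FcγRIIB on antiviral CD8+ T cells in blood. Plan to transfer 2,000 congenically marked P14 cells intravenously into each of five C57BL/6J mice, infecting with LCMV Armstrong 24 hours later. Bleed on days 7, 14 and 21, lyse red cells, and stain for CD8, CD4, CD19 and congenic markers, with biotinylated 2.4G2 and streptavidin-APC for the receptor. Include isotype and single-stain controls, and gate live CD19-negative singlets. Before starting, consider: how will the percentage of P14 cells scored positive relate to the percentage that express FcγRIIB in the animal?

I first need to consider what else could make a P14 cell bind 2.4G2. The antibody recognizes FcγRIII as well as FcγRIIB, so it would overcount if an appreciable fraction carried FcγRIII alone. That would be a serious problem for NK cells or monocytes, but the congenic and CD8 gates largely remove those. On conventional activated mouse CD8 T cells, FcγRIIB is the predominant receptor this antibody detects, so I expect little inflation.

Could the T cells have acquired the receptor from other cells? B cells and myeloid cells carry plenty, and T cells can take membrane from antigen-presenting cells. To change the answer, though, borrowed protein would have to lift a substantial share of circulating P14 cells above the gate. Transfer usually delivers a small fraction of the donor cell's surface protein, which is then diluted by division and turnover. Armstrong is largely cleared by about day 8, so antigen-driven contacts should be scarce on days 14 and 21. Activated CD8 T cells can also make FcγRIIB themselves. I would allow for a small contribution on day 7, but I doubt it would create a distinct, persistent positive population. Whole B cells stuck to T cells would be much brighter, and the CD19 and singlet gates address those.

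I therefore expect the percentage scored positive to be a reasonable estimate of the percentage of circulating P14 cells expressing surface FcγRIIB, with perhaps a modest undercount where dim cells overlap the isotype control. It applies to blood, since the mix of subsets differs in tissues. I would run the plan as written, keeping unlabeled anti-CD16/32 Fc block out of the stain because it would compete with the detection antibody.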